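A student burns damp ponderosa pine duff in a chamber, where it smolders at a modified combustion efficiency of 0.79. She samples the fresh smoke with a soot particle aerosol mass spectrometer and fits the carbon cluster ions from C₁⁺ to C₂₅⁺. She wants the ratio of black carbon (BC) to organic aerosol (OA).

**Why not sum every cluster as usual?** That can overstate BC tenfold. C₅⁺ and larger clusters can supply about 90% of the signal, probably because the laser chars organics.

**What should she calculate?** She should use BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with nitrate-equivalent signals, a four-ion relative ionization efficiency (RIE) and collection efficiency (CE), then divide by laser-on OA.

**Could she keep C₅⁺?** No, it contributes most to the excess. Evidence for this cutoff is limited, so she should check her ratio against thermal-optical filters.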